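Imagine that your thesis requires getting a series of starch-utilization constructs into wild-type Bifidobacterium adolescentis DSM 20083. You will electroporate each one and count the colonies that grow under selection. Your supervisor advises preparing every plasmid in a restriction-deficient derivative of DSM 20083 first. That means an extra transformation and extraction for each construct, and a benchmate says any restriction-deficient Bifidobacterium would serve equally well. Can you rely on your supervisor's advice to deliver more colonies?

Yes, you can. The cell's restriction enzymes are a major barrier in DSM 20083, and plasmid from its own restriction-deficient derivative outperforms unmethylated DNA by about a hundredfold to a thousandfold, or more. The derivative still marks DNA just as its parent does, so the parent treats the plasmid as its own.

Your benchmate's shortcut carries no such assurance. Put plasmid from a restriction-deficient B. longum NCIMB 8809 into B. longum DSM 20219, and you get fewer colonies than with unmethylated DNA. Those two even share a species. Incompatible methylation is the likely reason. A borrowed donor has to earn its place in a direct comparison in your recipient, and until you have a matched one, plasmid from dam⁻ dcm⁻ E. coli is the thing to try first.

So let us go through the work. If the derivative needs building, place early stop codons in the restriction endonuclease genes. Leave the methyltransferase and specificity genes intact, because they provide the protection. Assemble and sequence each construct in ordinary E. coli, transfer it into the derivative and extract it from there.

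Next, grow the wild type without oxygen at 37°C, in MRS containing cysteine and 0.2 M sucrose. Harvest at an OD600 of 0.3 to 0.4, chill the cells, give them two washes in cold 10% glycerol and concentrate them 75-fold. Combine 100 µL with 250 ng of plasmid and wait 15 minutes on ice. Deliver a 5 ms pulse in a 1 mm cuvette. The stated setting of 1.5 kV/cm is unusually low and might really be 1.5 kV, so adjust it on your own instrument. Add 0.9 mL of broth, allow 2.5 hours of anaerobic recovery at 37°C, and select with 10 µg/mL chloramphenicol if that is your marker.

Follow your supervisor, and send every construct through the DSM 20083 derivative.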